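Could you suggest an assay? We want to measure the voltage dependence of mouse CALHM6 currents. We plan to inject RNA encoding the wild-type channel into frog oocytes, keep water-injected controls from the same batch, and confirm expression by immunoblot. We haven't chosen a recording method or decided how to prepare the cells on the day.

You would be counting total protein while measuring only the share at the surface. That can mislead whenever a cell makes a channel but stores it internally, since a competent protein then appears silent. It is probably why brief calcium removal, which works for CALHM1, reveals no CALHM6-dependent ATP release in macrophages. Those cells are instead given three hours with poly(I:C), LPS and 1 mM ARL 67156 in normal medium.

For that problem to arise, though, the channel has to be kept from the plasma membrane. In frog oocytes, CALHM6 reaches the surface and conducts even in millimolar calcium.

Use ordinary two-electrode voltage clamp in a standard bath, with no treatment to recruit the channel, but inject very little RNA, because higher CALHM6 expression kills oocytes. Step through a range of voltages, and compare the currents with those of your water-injected controls.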